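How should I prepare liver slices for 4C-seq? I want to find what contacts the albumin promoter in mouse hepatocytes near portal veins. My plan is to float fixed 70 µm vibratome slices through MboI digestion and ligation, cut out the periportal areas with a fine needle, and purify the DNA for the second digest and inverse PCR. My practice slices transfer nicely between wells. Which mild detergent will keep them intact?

Best answer: Thick slices and mild detergent protect the tissue, but MboI digests poorly above about 10 µm, and 4C depends on that digest just as Hi-C does. Cut at 8–10 µm and get strength from fixation in 1% paraformaldehyde for 4 h at 17°C. Such sections tolerate 1.2% SDS at 65°C for an hour, followed by Triton X-100 before digestion. The cutoff rests on limited liver evidence, so compare MboI digests of several thicknesses on a gel. Don't substitute micrococcal nuclease, which also digests sections too thick for MboI.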